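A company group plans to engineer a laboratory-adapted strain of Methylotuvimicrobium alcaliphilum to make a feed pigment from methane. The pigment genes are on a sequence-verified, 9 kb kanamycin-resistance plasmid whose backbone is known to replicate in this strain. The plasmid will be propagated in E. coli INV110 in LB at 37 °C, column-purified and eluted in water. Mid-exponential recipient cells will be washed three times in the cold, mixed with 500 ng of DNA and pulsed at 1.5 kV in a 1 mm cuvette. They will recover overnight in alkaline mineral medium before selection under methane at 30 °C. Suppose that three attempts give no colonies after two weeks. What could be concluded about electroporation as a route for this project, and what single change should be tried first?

Three blank attempts would tempt us to abandon electroporation, but repeating one protocol also repeats any systematic fault. We should ask which step could leave the plates empty even if DNA were entering the cells.

The backbone replicates here and the sequence is verified, so we can largely dismiss a faulty construct. DNA in water and washed cells make arcing unlikely, and 1.5 kV across 0.1 cm is 15 kV/cm, an ordinary bacterial field. Overnight recovery, assuming methane or methanol is supplied, should allow resistance to develop, and two weeks is ample for colonies. We cannot exclude poor survival of this salt-adapted organism during washing, or toxicity from the pigment pathway, though nothing stated points specifically to either.

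The plasmid's source is more suggestive. INV110 lacks Dam and Dcm methylation. That helps when a recipient attacks methylated DNA, but it could hurt if the recipient cuts unmethylated sites that those marks would protect. Sequence verification says nothing about this, and neither does known replication, particularly if it was established by conjugation, which delivers a single strand and partly escapes restriction. We could therefore be delivering DNA successfully and losing it immediately.

We don't know that this strain behaves that way, and its enzymes may recognize sites that E. coli methylation cannot protect. Still, changing the propagation host costs only a transformation and a plasmid preparation, much less than reproducing the recipient's own methylation or setting up conjugation.

We would conclude only that this protocol failed with this unmethylated plasmid, leaving electroporation open as a route. Our first change would be to prepare the same plasmid from a Dam-positive, Dcm-positive strain such as TOP10, holding everything else constant. Alongside it, we would plate pulsed cells without kanamycin to check survival and run the similarly prepared empty backbone to expose a cargo problem. We would put the chance of getting colonies at about even, probably in modest numbers, but one verified transformant is all the project needs.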